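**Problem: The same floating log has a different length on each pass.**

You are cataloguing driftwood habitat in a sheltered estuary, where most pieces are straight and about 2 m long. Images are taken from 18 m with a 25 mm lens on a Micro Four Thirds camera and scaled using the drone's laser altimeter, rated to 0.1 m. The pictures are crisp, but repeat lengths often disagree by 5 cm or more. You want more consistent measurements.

The usual first response is to descend for more detail, which is likely to widen the disagreement. Calculated length is proportional to recorded height, and a given height error becomes a larger percentage as you descend. Tilt and false returns from water can raise that error to three or four times the rating. For a rigid log seen from low down, it far outweighs uncertainty in marking the ends.

**Remedy:** Climb to about 45 m. Expect half the scatter or somewhat less, with little change in average accuracy. Then tune the height.

1. Calibrate the lens and photograph a tape-measured floating log at several heights. Make separate hovers, because frames from one hover can share an error.
2. Smooth spurious readings out of the altimeter record, and correct for tilt if the laser is fixed to the airframe.
3. Compute each length as pixel count × p × H/f, where p is pixel pitch in your recording mode, H is height and f is focal length, all in metres. Find the mean and standard deviation of relative error at each height.
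4. Mark the same images repeatedly to obtain the marking error k in pixels.
5. Fit CV² = (s/H)² + (kpH/(fL))² + c², where CV is relative standard deviation and L is log length. Estimate the effective height error s and the height-independent variation c from your data.
6. Fly near H = √(Lfs/(kp)), within your permitted and tested range. If s = 0.35 m, k = 2 and p = 4.5 µm, that means 44 m. Substituting the rating would put you at only 24 m.
7. Recheck bias and spread on new flights, making sure both ends remain visible.

The starting height comes from sparse dolphin data in which height error was inferred, so let your own fit decide. Shorter logs, wider lenses and better altimetry all favour lower flights.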